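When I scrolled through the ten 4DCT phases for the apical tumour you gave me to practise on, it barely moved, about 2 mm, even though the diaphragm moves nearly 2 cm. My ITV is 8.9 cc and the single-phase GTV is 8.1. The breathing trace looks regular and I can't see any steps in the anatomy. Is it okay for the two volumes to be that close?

Yes, that is just what you should expect. Apical tumours often move only a millimetre or two even when the diaphragm moves 2 cm, because most of the lung's displacement happens near the bases. With a regular trace and no steps in the anatomy, you have no reason to doubt the scan.

Your numbers also agree with each other. An 8.1 cc sphere is about 25 mm across, with a cross-section of roughly 4.9 square centimetres. Moving it 2 mm sweeps out about 1 cc more, giving an ITV near 9.1 cc. Your 8.9 is well within contouring variation of that. The same estimate, GTV plus cross-section times travel, is a handy check on future cases.

To finish, play the ten phases in a lung window with the ITV displayed, and confirm in the sagittal and coronal views that the tumour stays inside it. If it does, keep the contour as drawn and go on to the PTV using the usual local margin. There is no need to enlarge the ITV, since setup uncertainty is covered in that next step.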